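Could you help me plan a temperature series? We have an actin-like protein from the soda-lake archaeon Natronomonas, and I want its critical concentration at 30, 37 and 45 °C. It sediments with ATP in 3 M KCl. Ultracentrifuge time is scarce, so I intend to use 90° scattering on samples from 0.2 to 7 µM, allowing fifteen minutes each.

First make sure you can see the polymer, because haloarchaeal actins that sediment can still leave scattering at baseline. Test 7 µM protein with 3 mM MgATP, both with and without 17.6% PEG 8000 as a crowder, alongside ADP and buffer controls. Allow three hours. That recipe has support from only one protein, so adjust it and verify a plateau at each temperature. If PEG is needed, hold it constant, watch for salt crystals, and locate each blank-corrected titration's breakpoint. Spend your centrifuge time checking those apparent thresholds without PEG.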